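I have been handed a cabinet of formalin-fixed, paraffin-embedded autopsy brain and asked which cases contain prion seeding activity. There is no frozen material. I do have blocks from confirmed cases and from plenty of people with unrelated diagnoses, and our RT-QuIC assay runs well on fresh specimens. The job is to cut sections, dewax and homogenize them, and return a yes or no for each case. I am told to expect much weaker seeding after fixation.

My first instinct is to compensate by loading heavily and counting anything that rises. Dewaxed brain does amplify at 10⁻² and 10⁻³, so inhibition is not my main worry. The trouble is that negatives can rise there too. That varies between laboratories, so I must find out what ours do.

Clean cutting comes first, because the microtome can pass prions between blocks. Each block gets one new blade to remove its face and another to take the sample.

Then I will titrate dozens of identically processed negatives beside strong and weak positives, from 10⁻² to 10⁻⁸. Any reacting negative gets recut and retested before I choose settings. Rerunning alone will not do, since chance reactions may disappear while transferred seeds keep reacting.

I will fix the one dilution that separates the groups best, trying 10⁻⁴ tissue first (10% homogenate diluted 1:1,000). A positive will need at least two of four wells rising and an average peak fluorescence above the negative mean plus five standard deviations. I will check those settings on separate known blocks.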